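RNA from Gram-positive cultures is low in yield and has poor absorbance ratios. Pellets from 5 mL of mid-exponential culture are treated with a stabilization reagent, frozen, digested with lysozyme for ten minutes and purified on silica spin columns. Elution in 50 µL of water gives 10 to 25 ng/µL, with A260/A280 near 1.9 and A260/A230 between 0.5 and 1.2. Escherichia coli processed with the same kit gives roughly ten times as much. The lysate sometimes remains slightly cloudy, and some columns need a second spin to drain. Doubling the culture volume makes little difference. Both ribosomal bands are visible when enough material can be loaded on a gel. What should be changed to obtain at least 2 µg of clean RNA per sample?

Add bead beating, because incomplete lysis is the likeliest problem. Cloudy lysate, slow columns and no gain from extra culture all suggest that intact cells and wall debris are clogging the membrane.

Keep to 5 mL of culture and drain off the stabilizer completely. Resuspend in about 700 µL of kit lysis buffer with its reducing agent, then beat with 0.1 mm zirconia beads for three 45 second bursts, cooling on ice between them. Spin for two minutes at full speed and transfer only the clear supernatant before adding the specified proportion of ethanol.

Without a bead beater, try 15 to 20 mg/mL lysozyme for 30 minutes at 37 °C, followed by proteinase K. Add mutanolysin for streptococci or lactobacilli, or use lysostaphin for staphylococci.

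The low A260/A230 probably reflects guanidine carryover, exaggerated by dilute RNA. Add an extra wash with the final buffer, dry spin for two minutes in a fresh tube, and elute in 30 µL, passing the eluate through twice. The target is then about 70 ng/µL, best measured by fluorometry after DNase treatment.

Compare the old and new methods on one split culture first. If yield remains below 2 µg, bead beat in TRIzol and column purify the aqueous phase, which also removes much of the material that clogs columns.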